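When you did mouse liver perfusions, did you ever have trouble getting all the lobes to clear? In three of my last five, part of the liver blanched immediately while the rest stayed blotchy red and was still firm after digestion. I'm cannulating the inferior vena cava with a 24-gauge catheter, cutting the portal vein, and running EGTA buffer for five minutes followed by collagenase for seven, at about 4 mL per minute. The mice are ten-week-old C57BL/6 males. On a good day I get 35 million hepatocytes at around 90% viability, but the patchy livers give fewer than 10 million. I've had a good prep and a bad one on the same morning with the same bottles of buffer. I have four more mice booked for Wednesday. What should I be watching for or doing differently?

I haven't done perfusions myself, but this is a common flow problem. Patchy blanching precedes digestion, and the same bottles gave a good prep, so leave the collagenase alone. Check these, likeliest first:

1. Air may be blocking vessels. Prime the line, add a bubble trap, and let blood fill the catheter hub or top it up with buffer before connecting. Prewarm buffers and stop the pump when switching bottles.
2. The catheter may be too deep or against the wall. Keep its tip below the liver, and support the tubing so it cannot shift.
3. Blood may be clotting or draining poorly. Start at 1 to 2 mL per minute immediately after cannulation, cut the portal vein fully as soon as it swells, then increase to 4.

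On Wednesday, look for even blanching within 30 seconds. If a lobe stays red, withdraw the catheter 1 to 2 mm and reposition the lobe with a wet swab. Prompt clearing points to position, while persistent patches suggest air or clots. Next, pinch the portal outflow for five seconds, checking that every lobe swells. Repeating this every minute or so also helps digestion.

If a region still stays firm, cut it away and dissociate only the soft lobes. If the first two mice are both patchy, try clamping the vena cava above the diaphragm so buffer cannot bypass the liver.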